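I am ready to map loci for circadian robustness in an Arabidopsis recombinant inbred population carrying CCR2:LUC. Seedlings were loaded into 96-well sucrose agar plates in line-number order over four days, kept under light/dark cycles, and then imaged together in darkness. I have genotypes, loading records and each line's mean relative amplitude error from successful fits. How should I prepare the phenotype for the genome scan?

Check loading dates before mapping. Extra light/dark cycles in wells can progressively weaken rhythms, so lines loaded early may look genetically fragile. Restore the unfitted seedlings and score each line as (sum of fitted relative amplitude errors + number of failures) / total seedlings. Plot that score and the failure percentage against days in the wells, since this effect is known from only one laboratory. If either rises, record the lines again with staggered sowing, transferring each batch shortly before the dusk when its recording starts. Map those new scores.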